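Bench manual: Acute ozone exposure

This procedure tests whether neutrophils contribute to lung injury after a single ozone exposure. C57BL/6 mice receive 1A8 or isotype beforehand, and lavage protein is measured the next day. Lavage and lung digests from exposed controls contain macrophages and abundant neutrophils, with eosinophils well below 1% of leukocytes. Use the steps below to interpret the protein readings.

Eosinophil loss can confound 1A8 experiments in type 2 inflammation, where these cells are plentiful and may express Ly6G. Here they are scarce, so the standard two groups suffice.

1. Count neutrophils without using Ly6G, because injected antibody masks it. Cytospin differentials multiplied by total cell counts will do.
2. Calculate percent depletion as 100 × (1 − treated count / isotype count), since poor depletion could hide an effect.
3. Compare lavage protein between groups. With depletion confirmed, report a decrease as evidence that neutrophils contribute to the injury.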